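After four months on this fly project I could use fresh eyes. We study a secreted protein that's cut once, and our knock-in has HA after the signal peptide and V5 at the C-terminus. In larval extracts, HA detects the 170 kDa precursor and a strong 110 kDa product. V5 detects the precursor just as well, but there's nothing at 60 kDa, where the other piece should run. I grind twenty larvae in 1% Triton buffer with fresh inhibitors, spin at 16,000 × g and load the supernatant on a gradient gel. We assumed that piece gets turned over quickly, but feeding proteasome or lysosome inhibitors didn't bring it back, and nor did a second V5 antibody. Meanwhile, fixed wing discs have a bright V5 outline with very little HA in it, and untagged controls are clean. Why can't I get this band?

Your 60 kDa piece is most likely in the pellet you discard. A bright V5 outline with little HA suggests that the cleaved C-terminal fragment is stable and built into the disc's basement membrane, which Triton dissolves poorly. That would also explain why the inhibitors and second antibody didn't help. Fragment recovery and apparent size can vary even for one protein, so test this and look beyond 60 kDa.

Repeat the prep, wash the pellet once and heat it for ten minutes at 95 °C in sample buffer with 4% SDS and 100 mM DTT. Sonicate, then run equal larval equivalents of supernatant and pellet, probing for both tags alongside untagged controls. Also boil 30 to 50 wing discs directly in sample buffer, which avoids most cuticle and fat. Transfer the wells too, because a crosslinked fragment may barely enter the gel.

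If little comes out, extract the pellet in 8 M urea with DTT at room temperature. V5 that remains insoluble or runs very high suggests covalent crosslinking. Purified collagenase may release it (try about 1 mg/ml for 20 minutes at room temperature). Include a no-enzyme control, and check that collagenase doesn't create the band from soluble precursor. Failing that, trypsin digestion of the pellet followed by mass spectrometry can identify C-terminal peptides.

To confirm the location, stain unpermeabilised discs for V5 alongside Viking-GFP. If they overlap, you may have a nice finding, with cleavage separating a soluble product from one that stays in the matrix.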